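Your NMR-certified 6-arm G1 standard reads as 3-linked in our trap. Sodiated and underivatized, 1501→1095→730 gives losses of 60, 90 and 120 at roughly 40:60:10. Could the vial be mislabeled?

The vial is probably fine, because 40:60:10 is what the 6-arm isomer should give by your route. You remove the core GlcNAc residues first and the 3-arm last, which makes 90 the strongest loss. The familiar 6-linked pattern, about 5:3.5:1, applies when the core leaves last or the residue was never branched. Call a 3-linkage only when loss of 90 is at least five times each of the other two.

To check, reverse the order by isolating 1501, then 1136, then 730. The losses should shift toward 5:3.5:1. Average at least 100 scans, since weak MS4 spectra can easily reverse a 40:60 ratio. Exact ratios may differ between traps and won't exclude a minor isomer.

If the pattern doesn't shift, run isomaltose and nigerose, or the corresponding mannobioses, with the same settings. If the 6-linked control also favors loss of 90, improve the signal and check the collision energy. If the controls behave, 730 may be mixed, since the 365 loss can come from either arm, and either core or terminal GlcNAc can leave.

If doubt remains, the quickest independent test of the vial is negative ion MS2 of m/z 1477.5, or 738.3 doubly charged. Fragments at 688 and 670 indicate galactose on the 6-arm, while 526 and 508 indicate the 3-arm. Alternatively, label an aliquot and compare it by amide HILIC with a mixture of both isomers, where the 6-arm form elutes first. If either test indicates the 3-arm, send the data and lot number, and request that lot's NMR record and a replacement.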